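## Unbound frames are an unsafe apo baseline

In simulations of ligand binding to disordered proteins, it is common to treat unbound frames as apo and read a lower bound radius of gyration (Rg) as compaction. That inference is unsafe. In a disordered androgen receptor fragment, unbound frames are about 1 Å more expanded than a separate apo simulation, enough to account for all the apparent compaction.

Reading an unchanged mean Rg as no structural effect is also unsafe. The compact helical population can be about 20 percentage points higher in bound frames than in apo while mean size stays the same.

## What to do

Run a separate apo simulation with the same protocol and similar length. A workable setup is REST2 replica exchange with 16 replicas spanning solute temperatures of 300–500 K, 4.0–5.0 μs per replica, a 7.5 nm box and 20 mM NaCl. In the 300 K replica, call a frame bound when any protein and ligand heavy atoms are within 6.0 Å. Compare bound, unbound and apo Rg with blocking errors.

Then compute helicity as Sα = Σ(1 − x⁸)/(1 − x¹²) over six-residue windows, where x is Cα RMSD from an ideal helix divided by 1.0 Å. Plot free energy against Rg and Sα, and compare bound and apo compact helical populations. Start with Sα > 6.0 and Rg < 1.3 nm, adjust to your apo surface, and vary the Sα cutoff.

## Why the baselines differ

At equilibrium, a protein that is not interacting with ligand should have the apo distribution. One possible explanation for the mismatch is that ligands prefer compact conformations, and binding timescales leave unbound frames enriched in extended ones. Alternatively, slow sampling may offset the runs, making a single apo run unreliable too. An apo comparison exposes the mismatch either way.

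## Checking your system

If unbound and apo Rg differ beyond their errors, report both and try longer runs or independent repeats before claiming a size change.

## Where this applies

The mismatch occurs in the 56-residue Tau-5 R2_R3 fragment with EPI-002 and EPI-7170, using REST2 and a99SB-disp/GAFF1. The compact helical gain is ligand-dependent: it is clear for EPI-7170 but within error for EPI-002. Other proteins, force fields, box sizes and plain molecular dynamics are untested, so assume neither that the baselines agree nor that they differ.

By default, measure ligand effects against a matched apo run, and examine size jointly with helicity.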